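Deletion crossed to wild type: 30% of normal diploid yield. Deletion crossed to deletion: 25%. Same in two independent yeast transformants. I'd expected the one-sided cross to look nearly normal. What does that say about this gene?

My best bet is that the gene matters in only one mating type, and your one-sided cross happened to use the deletion in that type. A wild-type partner then can't help, and deleting the gene in that partner costs almost nothing more. If both partners contributed independently, you'd expect about 9% from the double cross (30% of 30%). I wouldn't treat 25% and 30% as different without replicate errors.

The deciding experiment is the reciprocal cross. Run all four combinations of wild type and deletion, in MATa and MATα, on the same day in triplicate. Mix equal numbers of log phase cells on filters for about four hours at 30°C, and plate for diploids and each parent. If one direction is near normal, the effect is mating type specific. A MATa defect suggests a-factor production or export, or α-factor reception, with the converse for MATα. Halo assays on sensitive testers will check pheromone output, and shmoo counts or a FUS1 reporter will check response.

If both directions give about 30%, the gene is probably needed in both partners for a shared step, or one partner's supply is too little for the zygote. Some karyogamy mutants behave this way, with kar1-1 the classic unilateral example. Diploid yield measures cell fusion multiplied by outgrowth, so your cells could be fusing normally and failing afterwards. Look at DAPI stained mating mixes: few zygotes suggest signalling or adhesion, pairs with a persistent septum suggest cell fusion, and budded zygotes with unfused parental nuclei suggest karyogamy. If everything looks normal, check whether the heterozygous diploid simply grows or plates poorly on your selection. Normalising to viable parent counts will also show whether you're just adding fewer live mutant cells.

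Two transformants make a chance secondary mutation unlikely, but they would share any effect on a neighbouring gene or any defect in the parent strain. Use that exact parent as your control, and restore the gene on a CEN plasmid under its own promoter. Rescue would let you attribute the phenotype to the gene itself.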